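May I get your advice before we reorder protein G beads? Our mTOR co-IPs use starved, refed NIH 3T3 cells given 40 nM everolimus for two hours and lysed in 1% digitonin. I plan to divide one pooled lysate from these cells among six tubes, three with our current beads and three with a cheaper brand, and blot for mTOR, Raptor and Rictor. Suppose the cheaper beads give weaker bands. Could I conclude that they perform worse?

Yes, that would be the right reading. Weak Rictor misleads people when they compare everolimus-treated 3T3 cells with vehicle under these conditions. The drug lowers recovery of Rictor as well as Raptor while sparing phospho-AKT S473, so a good IP can look like a failed one, and each partner has to be expressed per precipitated mTOR. Your six tubes all come from one lysate. Whatever the drug did is shared by every tube, and a consistent difference between brands comes from the beads.

Run an ordinary side-by-side yield test.

1. Clear the pooled lysate, mix it gently and save an input sample. Dispense six equal aliquots on ice.
2. Add the same amount of the same mTOR antibody to each aliquot.
3. Equilibrate both brands in lysis buffer and add amounts with comparable stated antibody-binding capacity. Note the cost per tube.
4. Give all tubes the same incubation and washes. Alternate between brands as you work, so that neither spends longer in detergent or wash buffer.
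5. Keep the unbound fractions. Extra mTOR left in them will point to poor capture.
6. Elute in equal volumes and load equal portions on one gel, together with the input.
7. Measure mTOR, Raptor and Rictor at unsaturated exposures. For each protein, divide the mean signal from the cheaper beads by the mean from your current beads, and look at the spread among replicate tubes.

Compare those yields directly, because the amount recovered is what you are paying for. Rictor is as fair a measure of bead performance here as the other two bands, and you need no vehicle group or phospho-blots to choose a supplier.

If the cheaper beads recover comparable amounts of all three proteins, order them. If their bands are consistently weaker, stay with your current brand.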